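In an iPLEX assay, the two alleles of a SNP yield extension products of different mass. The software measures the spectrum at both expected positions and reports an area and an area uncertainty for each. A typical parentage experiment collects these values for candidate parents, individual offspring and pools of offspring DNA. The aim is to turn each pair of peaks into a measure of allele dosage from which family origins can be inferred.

Subtract each uncertainty from its area before forming a proportion, then calibrate pools on all three genotype means.

To see why, write each measured area as true signal plus a small background b. An AA sample gives (S + b, b), so its B-to-A ratio is roughly b/S and wanders with signal strength. A balanced heterozygote gives (S/2 + b, S/2 + b), whose ratio is one regardless of b. Removing b therefore tightens homozygotes and leaves heterozygotes nearly unchanged.

Using the reported uncertainty as a stand-in for b gives x = area_A − uncertainty_A and y = area_B − uncertainty_B. Reject x + y below about 3, zero remaining negatives, and calculate p = atan2(y, x)/(π/2) in radians. The stand-in has limited support, so compare cluster plots before and after.

The resulting class means, mAA, mAB and mBB, represent frequencies of 0, 0.5 and 1. A heterozygote correction fixes only the middle point, although either end may remain far out of place. Joining all three gives f = 0.5(p − mAA)/(mAB − mAA) below mAB, and f = 0.5 + 0.5(p − mAB)/(mBB − mAB) above it, clamped between 0 and 1.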